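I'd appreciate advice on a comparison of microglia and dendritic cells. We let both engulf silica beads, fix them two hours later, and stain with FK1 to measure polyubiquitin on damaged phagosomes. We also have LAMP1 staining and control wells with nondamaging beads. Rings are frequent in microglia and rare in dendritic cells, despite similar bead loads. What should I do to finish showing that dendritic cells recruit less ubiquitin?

Find out whether you could see a ring in those dendritic cells. FK1 recognizes polyubiquitin throughout the cytosol, and a bright interior can make a coated phagosome look negative.

1. Begin with intact cells, imaged identically without saturation. Calculate (rim mean − neighboring cytosol mean) / cytosol standard deviation. If a microglial rim's excess would stand out in dendritic cells, and damaged and undamaged controls separate, retain your counts.
2. If background hides the positives, rupture both cell types gently in cold, isotonic, detergent-free buffer with N-ethylmaleimide and protease inhibitors. Sediment nuclei slowly and spin the postnuclear supernatant onto coated coverslips before fixing and staining.
3. Assess at least 100 LAMP1-enclosed beads per replicate against undamaged controls. Verify that microglial rates are preserved and negatives stay negative.
4. If the difference disappears, suspect masking. If it remains, investigate damage, timing, ubiquitination, and loss of fragile phagosomes.

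This advice comes from Legionella vacuoles, which can usually be scored intact, with disagreement between labs over masking in U937 cells. It is untested for beads, so rely on your own controls.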